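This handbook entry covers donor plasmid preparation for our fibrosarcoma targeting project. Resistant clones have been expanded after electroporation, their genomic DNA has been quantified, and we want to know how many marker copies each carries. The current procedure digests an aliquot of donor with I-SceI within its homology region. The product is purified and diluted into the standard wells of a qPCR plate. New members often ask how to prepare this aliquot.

1. Confirm where the DNA is going. Pre-cutting can reduce integration and targeting when donor is electroporated into these cells. This aliquot only enters a PCR, so linearize it as usual.

2. Digest completely and check on a gel, because supercoiled standards can amplify late and inflate copy estimates.

3. Purify, quantify and prepare tenfold dilutions that span the samples, so that no estimate needs extrapolation.

4. Read marker copies from the curve and normalize to a reference locus of known copy number, which corrects for genomic DNA input.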